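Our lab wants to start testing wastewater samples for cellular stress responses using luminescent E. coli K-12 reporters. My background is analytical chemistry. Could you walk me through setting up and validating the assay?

I'd start with a 96-well assay using luxCDABE reporters, which need no added substrate. A useful panel is recA for DNA damage, katG for peroxide, soxS for superoxide stress and grpE for protein damage. Include a constitutively luminescent strain to reveal toxicity and matrix suppression, much like an internal standard. You'll need a temperature-controlled luminometer, white clear-bottom plates and biosafety approval, usually BSL-2 for wastewater.

Collect 24-hour composites and field blanks, keep them cold, and test within 48 hours or freeze aliquots. Record conductivity, quench any chlorine with thiosulfate, adjust to about pH 7 and filter at 0.2 µm, accepting that you lose particle-bound toxicants. Treated effluent often needs 10- to 100-fold enrichment by solid-phase extraction, which loses most metals. Keep final DMSO at or below 1%.

Grow overnight cultures from frozen stocks in LB with the appropriate antibiotic, dilute 1:100 without antibiotic, and grow to an OD600 of about 0.2. Mix 100 µl with 100 µl of sample, using twofold dilutions in triplicate. Read light and OD every ten minutes for three hours with shaking, at 30°C for Photorhabdus lux or 26°C for Aliivibrio lux. Include solvent blanks and positive controls on every plate, starting near 100 ng/ml mitomycin C, 100 µM hydrogen peroxide, 100 µM paraquat and 4% ethanol, respectively. Leave empty wells around bright ones to limit crosstalk.

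Calculate induction as light per OD relative to the blank. A reasonable provisional positive is a dose-dependent rise reaching twofold, refined later against your blank mean plus three standard deviations. Flag dilutions where constitutive light falls by over 30%, because toxicity can hide induction. Nutrients can also boost light, so distrust an equal rise across all strains.

Validate with full reference curves on at least three days, then spike real samples, aiming for 70 to 130% recovery and a between-day CV below about 25%. Report reference-compound equivalents, and if you need regulatory comparability, benchmark genotoxicity against the umu test (ISO 13829).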